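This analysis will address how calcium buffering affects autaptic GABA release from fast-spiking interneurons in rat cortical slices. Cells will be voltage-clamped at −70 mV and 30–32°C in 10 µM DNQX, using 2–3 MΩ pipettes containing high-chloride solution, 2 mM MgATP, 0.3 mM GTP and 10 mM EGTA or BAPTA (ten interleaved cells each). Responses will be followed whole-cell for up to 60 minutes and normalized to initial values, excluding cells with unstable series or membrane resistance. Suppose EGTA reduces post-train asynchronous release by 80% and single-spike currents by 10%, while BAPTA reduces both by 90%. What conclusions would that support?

Your comparison rests on the two chelators having similar calcium affinities but very different binding rates, with BAPTA roughly a hundred times faster. BAPTA can intercept calcium between an open channel and a nearby vesicle, whereas EGTA mainly removes calcium that travels farther or lingers after a train.

The main alternative is rundown, since an hour of dialysis through a 2–3 MΩ pipette can weaken release without changing series resistance. To explain your results, it would have to remove most of the response. Yet the interleaved EGTA cells undergo the same dialysis, with the same ATP and GTP, and keep 90% of their single-spike current. At matched times, that puts general rundown, including loss of postsynaptic receptor function, at roughly 10%, far short of the BAPTA effect. Washout would have to be highly selective for asynchronous release to mimic the EGTA effect, and losing the cell's own slow buffer, parvalbumin, should if anything increase that component. A low-chelator time course would refine the 80% figure, but is unlikely to overturn it.

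I would also consider whether chelator reaches the terminals before your initial measurement. Autaptic boutons fill by diffusion along the axon over minutes, so an early baseline should be close to unaffected. Any early action would make you underestimate the block, and would hardly produce such a large contrast between the two components in the same cells.

The results would support the conclusion that both forms of release depend on presynaptic calcium, but sense it differently. Synchronous release is driven by brief, local calcium signals, with sensors tightly coupled to channels, probably within a few tens of nanometres. Asynchronous release depends largely on residual calcium that builds up during the train and lasts long enough for EGTA to capture it. The data would not give an exact coupling distance or establish separate sensors or vesicle pools.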